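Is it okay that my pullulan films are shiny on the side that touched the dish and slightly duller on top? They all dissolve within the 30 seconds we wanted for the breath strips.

Yes, that's normal for cast films. The underside copies the smooth surface of the dish, while the top dries in open air and develops a slight roughness that scatters light. Since they all dissolve within your 30 seconds, there is no reason to change the recipe or drying.

Once you've cut the strips, seal them in foil pouches or an airtight container, because pullulan picks up moisture readily and the strips can stick together.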